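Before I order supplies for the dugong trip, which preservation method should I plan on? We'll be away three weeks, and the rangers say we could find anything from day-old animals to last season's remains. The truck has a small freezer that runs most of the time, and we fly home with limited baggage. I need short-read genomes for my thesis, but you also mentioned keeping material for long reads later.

Plan on DESS (20% DMSO, 0.25 M EDTA, saturated with salt, pH about 8). It preserves DNA for weeks at ambient temperature, so freezer outages won't matter, and it avoids ethanol's flammability restrictions when flying.

1. From every carcass with sound soft tissue, take duplicate skin samples, plus muscle. Cut pieces 2 to 3 mm thick into at least five volumes of DESS. Prefilled 5 ml screw-cap tubes work well, and 500 ml fills over a hundred at 4 ml each.
2. From day-old animals, take several extra tubes and keep them cold, since these are your realistic long-read candidates. DESS often preserves long DNA, though snap-freezing is better. Borrow a dry shipper only if long reads become essential and the airline accepts it.
3. From rotten or dried remains, collect a tooth or dense ear bone, dry it, and bag it with silica gel. From mummified ones, also bag and freeze deep muscle if you can get it home frozen, taking extra as yields are low. Sheltered muscle can keep longer DNA than skin in mummified dolphins, but this varies and may not hold for dugongs, so check fragment size and dugong content before sequencing deeply. Expect short reads only.

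Use the freezer as a bonus, and move the tissue to −80 °C at home. If you can't get DESS, 95% ethanol, changed after a day, is fine for short reads but may need separate shipping.

Start the permits now, as dugongs are on CITES Appendix I, which matters if you cross a border. Carry the safety data sheets too.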